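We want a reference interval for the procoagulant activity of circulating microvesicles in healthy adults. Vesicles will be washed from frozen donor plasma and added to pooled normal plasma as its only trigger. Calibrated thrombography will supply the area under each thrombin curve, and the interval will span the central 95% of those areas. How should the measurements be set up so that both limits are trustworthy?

Start from how an area arises. Thrombin rises and falls, and the integral exists only once it returns to baseline. The pool's tissue factor pathway inhibitor (TFPI) damps weak triggers, so most healthy donors' vesicles leave curves unfinished at 90 minutes, even without corn trypsin inhibitor (CTI). Missing areas therefore belong to weak samples, and discarding them pushes the lower limit upward.

It follows that TFPI must be blocked. Blockade with CTI present still leaves unfinished curves, so CTI must go too. Added phospholipid flattens the differences of interest, so omit it.

Collect CTI-free plasma in tubes causing little contact activation. Incubate the pool with inhibitory anti-human TFPI antibody; one against the C-terminus works at 100 µg/mL for 15 minutes at 37°C. Mix 70 µL with 10 µL tenfold-concentrated vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes, with treated plasma in the calibrators.

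Confirm that a treated, vesicle-free blank stays flat and the weakest sample finishes, then calculate this assay's interval from every donor.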